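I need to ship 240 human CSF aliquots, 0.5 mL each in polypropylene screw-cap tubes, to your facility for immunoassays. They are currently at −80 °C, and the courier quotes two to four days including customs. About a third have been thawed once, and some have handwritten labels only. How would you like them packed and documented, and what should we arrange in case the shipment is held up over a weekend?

Please send them on dry ice on a Monday, with enough for at least seven days. That usually means 20 to 25 kg in a thick-walled, vented shipper.

- Tighten the caps and put the tubes in numbered cryoboxes, secured shut, inside leakproof 95 kPa bags with absorbent. Surround them with dry ice and add a logger rated to −80 °C.
- Have a trained shipper confirm the classification. Diagnostic CSF commonly travels as UN3373, Biological Substance, Category B, with UN1845 and the dry ice weight also marked.
- Email a manifest giving coded ID, box position, volume, collection date, thaw count and any blood staining. One previous thaw is acceptable for most markers, but flag those tubes so they can be balanced across plates.
- Photograph the handwritten labels and add printed labels made for frozen surfaces, working on dry ice.
- Before booking, confirm the transfer agreement, consent coverage, customs invoice and any import or export permits.

For delays, use a courier that agrees in writing to replenish dry ice, including during customs holds. Have the broker review the paperwork beforehand, avoid holidays in both countries, and exchange mobile numbers so that weekend receipt can be arranged.

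Keep backup aliquots if you have them. If these are the only ones, split them into two shipments, mixing study groups, and send the second after the first arrives.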